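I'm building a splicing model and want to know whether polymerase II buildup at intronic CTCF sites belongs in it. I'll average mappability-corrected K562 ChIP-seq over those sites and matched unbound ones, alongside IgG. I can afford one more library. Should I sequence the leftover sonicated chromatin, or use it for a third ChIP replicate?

You're selecting sites with unusual chromatin and reading their signal as if only one thing controlled it. If a side characteristic also pushes a measurement up, cases that have it get misclassified. In hearing tests, a falling tone is often called "rising" just because it is high, and more trials won't cure that.

Here the side characteristic is DNA yield. Intronic CTCF sites can be two- to threefold overrepresented before immunoprecipitation, probably because they shear and extract readily. Mappability correction doesn't remove this, and IgG and unbound sites can both look flat. Another replicate could just make you more confident in a spurious model term.

So sequence the leftover chromatin as input, matching the ChIP's processing and depth. In each bin, run Fisher's exact test on ChIP and input counts at test and control sites, setting the threshold by label shuffling. Beating input isn't proof of occupancy, so check any excess for an input dip, and include the term only if independent data, such as GRO-seq, agree.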